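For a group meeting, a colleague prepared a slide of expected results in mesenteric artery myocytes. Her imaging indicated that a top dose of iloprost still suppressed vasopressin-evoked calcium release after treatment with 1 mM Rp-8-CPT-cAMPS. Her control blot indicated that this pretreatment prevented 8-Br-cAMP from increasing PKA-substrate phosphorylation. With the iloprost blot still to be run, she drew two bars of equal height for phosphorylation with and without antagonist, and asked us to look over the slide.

Equal bars probably understate the inhibition she will see. The antagonist bar should sit below iloprost alone and above basal. Her analog control shows that the compound inhibits PKA in these cells. Calcium suppression can survive that inhibition if it needs only one small, saturated pool of kinase, but a whole-cell blot also counts the pools that lose activity.

She can test the revised prediction in five steps.

First, she should run the same iloprost dilution series for cAMP, phosphorylation and calcium. Even a very sensitive calcium response does not establish reserve on the blot.

Second, and most important, she should blot iloprost beside a dose of 8-Br-cAMP that gives comparable phosphorylation. For each, fractional inhibition is 1 − (stimulated minus basal with antagonist)/(stimulated minus basal without it). She should anticipate nearly complete inhibition for the analog and partial inhibition for iloprost.

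Third, she should try ATP-competitive H89, which may reverse that order. Because H89 hits other kinases, she also needs the peptide inhibitor PKI and an inactive control. A blot must confirm delivery, since permeant peptide can fail.

Fourth, she should compare complete calcium suppression curves, reporting their maxima and ΔpIC50, control minus inhibited. The fold shift, 10^ΔpIC50, may be around three with no change in maximum, which her top dose would conceal.

Fifth, she should inhibit adenylyl cyclase at submaximal iloprost doses. If cAMP is well mixed and proportional to dose, retaining a fraction f of synthesis shifts the curve by 1/f. An unmoved curve suggests locally saturated sites, provided cAMP and phosphorylation really fell. Testing whether a weaker cAMP-producing receptor is more vulnerable helps check for resistant cyclase.

The slide should label the bar's height as provisional. Support for these magnitudes is limited, and local saturation is an inference.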